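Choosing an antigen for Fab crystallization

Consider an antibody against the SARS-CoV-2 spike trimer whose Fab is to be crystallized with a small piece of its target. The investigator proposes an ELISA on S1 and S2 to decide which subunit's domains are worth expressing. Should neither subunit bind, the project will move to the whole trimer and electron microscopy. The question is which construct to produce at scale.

The selection ELISA should include individual domains beside the subunits and trimer, at matched molarity. Some antibodies recognize the N-terminal domain and the trimer without recognizing S1, so a subunit screen can discard a usable crystallization partner. The observation is narrow, resting on one commercial pair of fragments, and must be checked with the preparations at hand. Binding to an isolated domain can also misrepresent binding to spike. Retain any positive domain, and scale it up once knockouts and competition with mapped antibodies on the trimer both place the epitope there.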